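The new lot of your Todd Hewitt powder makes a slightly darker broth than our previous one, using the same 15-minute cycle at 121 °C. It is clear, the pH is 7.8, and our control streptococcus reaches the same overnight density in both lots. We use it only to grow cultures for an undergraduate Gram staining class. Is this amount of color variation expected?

Yes, a slight color difference between lots is normal. Todd Hewitt contains heart infusion and peptones, which vary naturally in color, and these brown a little further when autoclaved with the glucose in the medium.

Your broth is clear, its pH is within the usual 7.8 ± 0.2, and your control grows equally well, so go ahead and use it with the same cycle. The color will not affect Gram staining. It would only need investigating if a batch turned markedly brown, especially with a drop in pH or poorer growth, which usually means overheating.

For the class, a fresh subculture grown for about four to six hours gives the most reliable slides, since older streptococci can stain partly pink.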